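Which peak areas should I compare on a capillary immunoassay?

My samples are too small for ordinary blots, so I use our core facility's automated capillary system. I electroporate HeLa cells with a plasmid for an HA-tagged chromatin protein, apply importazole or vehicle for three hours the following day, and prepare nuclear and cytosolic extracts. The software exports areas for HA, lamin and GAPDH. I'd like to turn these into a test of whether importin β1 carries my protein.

The natural first move is to check whether the nuclear HA peak shrinks and the cytosolic peak grows. However, importazole can diminish the whole supply of a transiently expressed protein over those three hours. Both peaks can shrink during an import block, and some nuclear loss may be unrelated to transport.

To separate these effects, electroporate a matched plasmid encoding a non-nuclear HA protein under the same promoter, and apply both treatments. Its cytosolic peak reports the general decline, while its nuclear peak marks background.

After confirming fraction purity, set N to nuclear HA area over lamin and C to cytosolic HA area over GAPDH. Compute R = (N_drug / N_vehicle) / (C_drug / C_vehicle) for at least three separate electroporations. Import dependence requires nuclear loss beyond the general decline, R reliably below one, and no equivalent nuclear drop in the control. Disregard R for peaks near background.

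Reserve capillaries for whole lysate from every condition as well. Labs disagree on whether abundance falls, and your control may behave differently from your chromatin protein, so verify both points directly.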